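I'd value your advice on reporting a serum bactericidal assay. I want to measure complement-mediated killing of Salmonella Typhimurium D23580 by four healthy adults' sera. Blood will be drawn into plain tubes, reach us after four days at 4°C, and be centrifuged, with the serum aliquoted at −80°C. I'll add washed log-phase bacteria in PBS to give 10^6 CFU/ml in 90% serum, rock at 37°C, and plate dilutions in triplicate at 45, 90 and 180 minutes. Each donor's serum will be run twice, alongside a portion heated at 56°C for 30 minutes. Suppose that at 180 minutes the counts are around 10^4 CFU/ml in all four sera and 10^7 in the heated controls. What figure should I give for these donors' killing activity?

The four days on the clot catch my eye, because complement is labile and any loss would make your donors look like poorer killers. How much could that matter here? The blood stays at 4°C, where the complement enzymes work slowly and the proteins decay far more slowly than at body temperature. You are also using 90% serum, so complement is plentiful, and a modest decline should have little effect on killing over three hours. It would take substantial depletion to change the result, and I wouldn't expect that from a few days of refrigeration. Your counts fit with this, since all four sera kill well and heating abolishes the effect. I'd take the numbers as they stand.

Going from 10^6 to 10^4 CFU/ml, you should report about a 2 log10 kill at 180 minutes, or 99% of the inoculum, giving each donor's mean from the two runs. Alongside that, state that the heated controls grew by 1 log10. The 3 log10 gap between active and heated serum includes that growth, so use the reduction from the inoculum as your killing figure.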